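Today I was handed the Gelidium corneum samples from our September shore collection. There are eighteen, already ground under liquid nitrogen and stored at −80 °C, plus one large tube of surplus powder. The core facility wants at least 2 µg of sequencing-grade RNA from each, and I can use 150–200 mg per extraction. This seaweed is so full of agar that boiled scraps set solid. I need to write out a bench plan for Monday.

A hasty plan would treat the agar as the main obstacle, reach for CTAB and lithium chloride, and then blame the tissue when the yield fell short. That chemistry is mainly useful for browns, with their phenolics and viscous alginate. Agar-producing reds seem to carry fewer interfering compounds, so fast RNase inactivation counts for more, and extended handling and precipitation just lose RNA.

I will start with guanidine and a silica column. I expect something like ten micrograms per extraction, at least four times or so what CTAB would give, and generally better integrity. I see no reason to add phenol or buy a kit for polysaccharide-rich plants.

1. I keep the powder frozen until it meets 0.5 mL of lysis buffer, made of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA, and vortex for one minute.
2. I clear it at 15,000 g for five minutes at room temperature.
3. I combine the clear supernatant with the same volume of absolute ethanol, transfer it to a silica RNA column and spin at 8,000 g for one minute.
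4. I wash with 400 µL of 3 M sodium acetate, then twice with 500 µL of 70% ethanol, using that same spin each time.
5. I dry the column at 13,000 g for five minutes and elute with 20 µL of water.
6. I treat the eluate with DNase.

This advice rests on very few agar producers, and September material may behave differently, so Monday is for three replicate extractions from the surplus tube. Any alternative I try gets that same powder. Of the methods that clear 2 µg, I will keep the one with the best integrity, wanting 28S/18S of at least 1.0, because plentiful RNA can still be broken. Absorbance ratios ought to be close to 2, though I will distrust them below about 80 ng/µL.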